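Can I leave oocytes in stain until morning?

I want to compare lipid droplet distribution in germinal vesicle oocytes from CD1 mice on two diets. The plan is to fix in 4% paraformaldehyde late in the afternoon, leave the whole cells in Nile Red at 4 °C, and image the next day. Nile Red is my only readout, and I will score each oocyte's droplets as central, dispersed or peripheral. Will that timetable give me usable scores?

Yes, that timetable is fine for droplets.

The time to worry about a night in the fridge is when you are using antibodies against certain cytoplasmic lattice proteins, such as PADI6 or MATER. In paraformaldehyde-fixed whole mouse oocytes, overnight incubation gives those a misleading bright edge around a dim center. The default for them is to stain straight after fixation, with one hour in primary at room temperature. Not every lab gets the same result, so anyone mapping those proteins should try both schedules on a single batch.

You are reading only Nile Red, though, and the distribution of lipid droplets in these oocytes changes little overnight. Staying late to finish would gain you little. Normal-looking droplets would not vouch for a lattice antibody added in some later project, but that has no bearing on your present scores.

Give both diet groups the same fixation, dye concentration and incubation, leave them protected from light, and image them in the morning at matching settings.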